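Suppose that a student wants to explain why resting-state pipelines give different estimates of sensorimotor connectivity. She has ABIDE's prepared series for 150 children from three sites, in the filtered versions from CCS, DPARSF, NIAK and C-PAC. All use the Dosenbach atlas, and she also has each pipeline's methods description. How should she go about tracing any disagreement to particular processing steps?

Parcellation strongly affects network measures, but it cannot explain a disagreement when all four sets share one atlas.

Notice instead that she saw none of the processing happen. Anyone who inherits data is inclined to treat matching labels as matching treatment. If a label is wrong, a supposed constant varies along with the factor under study, and the two effects become inseparable.

Her supposed constant is temporal filtering. ABIDE's "filtered" NIAK series are identical to the unfiltered ones, while the other three pipelines have been band-passed. Nobody has established why. Working from the methods descriptions, she would assign the resulting difference to scrubbing or motion regression. Filtering shifts connectivity by roughly 0.02–0.06 in Fisher z, most of all in her chosen network.

She should therefore begin by fetching the unfiltered variants too. For every child and pipeline, she subtracts one variant from the other and takes the largest absolute value. A zero shows that the option did nothing, but leaves open whether both copies are filtered or neither is. Power spectra, calculated with each site's repetition time, settle this. She should judge by attenuation above 0.1 Hz, because drift removal also suppresses the low end.

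Next she converts correlations with z = arctanh(r), and calculates each child's pipeline gaps twice, first as originally downloaded and then with unfiltered variants throughout. The change estimates the mismatch's contribution, which she reports first. Documented differences remain untested explanations for the rest until she varies them individually.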